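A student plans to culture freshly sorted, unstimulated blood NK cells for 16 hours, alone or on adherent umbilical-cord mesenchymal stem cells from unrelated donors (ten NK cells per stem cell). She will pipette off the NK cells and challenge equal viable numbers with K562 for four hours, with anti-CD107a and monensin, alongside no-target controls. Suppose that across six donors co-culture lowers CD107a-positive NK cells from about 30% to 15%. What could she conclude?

CD107a lines the membranes of lytic granules and reaches the NK cell surface when they are released. Antibody in the medium labels it, and monensin limits loss of the signal after internalisation. K562 cells, which have little HLA class I, trigger this response strongly, while the no-target controls show background degranulation.

Could the NK cells simply have spent their granules attacking the unrelated stem cells? That would require substantial killing overnight. Cytokine-activated NK cells can lyse mesenchymal stem cells, but fresh, unstimulated ones do so poorly, and here there is only one stem cell per ten NK cells. This is an unlikely explanation for a halved response. Using equal viable numbers also keeps the ratio of NK cells to targets comparable.

Provided the fall is consistent across the six paired donors and backgrounds are low, she can conclude that 16 hours with cord mesenchymal stem cells suppresses NK degranulation against K562, roughly halving the responding fraction. Whether this depends on contact or soluble factors, and how much killing falls, are questions for further experiments.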